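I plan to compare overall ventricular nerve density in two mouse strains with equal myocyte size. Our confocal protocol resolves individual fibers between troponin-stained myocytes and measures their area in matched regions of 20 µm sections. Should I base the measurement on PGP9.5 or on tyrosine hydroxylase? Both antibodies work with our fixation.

Best answer: Many people would worry about larger myocytes spreading the nerves apart, but your strains match in cell size.

The subtler issue is letting a marker define a population. That inflates a measurement if other cells express it and their signal is pooled with the target's. Heart blots suffer from this: muscle makes most of the PGP9.5 (UCHL1) in healthy mouse myocardium, perhaps 70–85%, so the band is no measure of innervation.

You, though, are resolving individual fibers between identified myocytes. Muscle signal stays out of that measurement, and these are the conditions under which PGP9.5 works well.

Use PGP9.5, because you want overall density and tyrosine hydroxylase would give you the sympathetic subset. Follow your existing protocol, divide fiber area by myocardial area, and average per heart.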